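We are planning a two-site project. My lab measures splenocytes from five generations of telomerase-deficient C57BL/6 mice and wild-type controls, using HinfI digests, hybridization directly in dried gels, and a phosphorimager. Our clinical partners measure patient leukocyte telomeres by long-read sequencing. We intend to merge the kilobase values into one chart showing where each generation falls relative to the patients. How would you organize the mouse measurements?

Your partners measure repeat tracts, while your gels measure whole restriction fragments. Mouse subtelomeres have few HinfI sites, leaving roughly 10 kb of other DNA attached, whether you probe a dried gel or a membrane. Short mouse telomeres can thus look two or three times their true length. Remove that contribution before merging anything.

1. Use the colony as its own calibration. Place wild-type mice and all generations on one pulsed-field gel, with equal DNA masses measured by fluorometry after digestion. Loading is critical because brightness will stand for repeat content.

2. Add a constant-field 0.7% run for the later generations, as fragments smaller than about 5 kb may otherwise go uncounted.

3. Denature before probing. Native hybridization detects the overhang and will not serve here.

4. Export background-corrected counts ODᵢ at sizes Lᵢ. Compute I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ) for each lane.

5. Within each gel, fit M = S + kI. The intercept S represents a fragment stripped of its repeats. Look for linearity, similar intercepts between gels, and interstitial bands that could skew the signal.

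6. Chart M − S with error bars that include uncertainty in S, and supply M alongside it.

7. Test the species ratio with quantitative FISH of mouse and human metaphases sharing a slide. Centromere position distinguishes them.

Send any mouse sample with M near S for nanopore sequencing, since the remainder will be poorly determined. Your partners should attach an overhang-complementary adapter to undigested DNA and measure between adapter and subtelomere. To limit the bias toward short, easily completed telomeres, they should work down from the longest read, stopping once read length is below the running median tract length. Ask for that median and the share under 3 kb.

Gel means and sequencing medians are only roughly comparable, so label them and measure a few mouse samples both ways.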